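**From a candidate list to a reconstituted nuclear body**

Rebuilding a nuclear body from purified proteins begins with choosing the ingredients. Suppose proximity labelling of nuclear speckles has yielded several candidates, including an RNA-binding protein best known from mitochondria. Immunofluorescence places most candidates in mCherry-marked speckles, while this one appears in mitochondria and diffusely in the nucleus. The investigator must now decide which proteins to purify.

Excluding a candidate requires evidence that its antibody could have found it in speckles. Staining in other compartments does not supply this. Neither does staining the speckle marker's tag, which tests penetration while leaving epitope masking unexamined.

Construct a GFP fusion that preserves the candidate's epitopes but omits its mitochondrial targeting sequence. Express it with and without the marker, and process it beside the experimental cells with the same antibody and a far-red secondary. At GFP-defined speckles, calculate for both channels:

Enrichment = (speckle − background) / (adjacent nucleoplasm − background).

Confirm antibody recognition of diffuse fusion, sample weak expressers, and image endogenous protein at its own exposure.

Demote the candidate for lack of detectable enrichment only if the antibody follows the fusion into speckles. Enrichment of GFP alone reveals a blind assay, while a fusion that never enters leaves the antibody untested. In either case, keep the candidate as unresolved. The fusion's presence does not establish native membership or binding. Evidence on such false negatives is scant, so assess each antibody individually.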